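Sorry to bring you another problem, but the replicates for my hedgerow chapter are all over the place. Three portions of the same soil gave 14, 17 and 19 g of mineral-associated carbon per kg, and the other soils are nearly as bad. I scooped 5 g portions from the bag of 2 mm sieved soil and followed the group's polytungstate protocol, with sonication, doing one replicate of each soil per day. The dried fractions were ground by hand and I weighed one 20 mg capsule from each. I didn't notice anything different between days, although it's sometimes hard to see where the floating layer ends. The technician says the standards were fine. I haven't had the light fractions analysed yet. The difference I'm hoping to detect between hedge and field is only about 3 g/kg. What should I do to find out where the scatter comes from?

My best bet is subsampling, either scooping from a bag that has segregated or taking 20 mg from coarsely ground material. Variable removal of the floating layer comes next. You can separate these mostly with what you already have.

1. Check whether the same day is high for every soil. If so, suspect solution density, sonication or rinsing. Check mass recovery too, as over 100% suggests leftover polytungstate, whose weight cancels if you multiply measured carbon by the actual dried mass.
2. Run three more capsules from each of those three heavy fractions, then ball mill the remainder and run three again. If the scatter collapses, it was grinding.
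3. If the portions still differ, analyse their light fractions. High heavy carbon paired with low light carbon and a steady total points to the separation. Differing totals point to scooping or rinse losses. Repeated rinsing can strip carbon from the sodium-loaded pellet, so if rinses varied, compare with pellets dried unwashed, after checking the reagent for carbon and clearing the salt with your technician.

For the next set, riffle split the whole bag and mill every fraction. Check the density each day, let the layers clear after centrifuging, aspirate to a fixed height, and repeat the flotation until nothing more rises. Keep any pellet rinses few and identical. Run hedge and field samples together, with one reference soil in every batch.

Your standard deviation is about 2.5 g/kg, and I'd aim for under 1 before processing the rest. After that, extra field replicates will help more than extra lab ones. There's no need to apologise, as this is what replicates are for.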